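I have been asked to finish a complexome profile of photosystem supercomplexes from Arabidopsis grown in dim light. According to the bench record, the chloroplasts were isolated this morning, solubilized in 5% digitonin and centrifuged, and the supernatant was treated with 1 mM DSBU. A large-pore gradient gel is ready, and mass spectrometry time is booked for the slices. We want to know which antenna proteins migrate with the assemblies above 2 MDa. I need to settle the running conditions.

Seeing DSBU and digitonin together makes me check the order of the steps. When intact chloroplasts are cross-linked first, they become largely resistant to digitonin, and much of the material is lost in the clearing spin. Such a sample would need extraction with 1% SDS, with the covalent links holding its assemblies together.

Here the DSBU went into the cleared supernatant. Digitonin acted on untreated membranes, so the cross-linker had no chance to hinder extraction. I have no reason to switch to SDS, which would strip away any antenna proteins that had not become linked.

I will run ordinary blue native electrophoresis. That means adding the usual Coomassie loading solution, loading the large-pore gel and running it in the cold with Coomassie in the cathode buffer. Then I will slice the lane, digest the slices and plot each protein's iBAQ intensity along the gel. Once I have confirmed that known photosystem subunits cluster together, I can look for antenna proteins that share their peaks and use interprotein cross-links to support any new associations.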